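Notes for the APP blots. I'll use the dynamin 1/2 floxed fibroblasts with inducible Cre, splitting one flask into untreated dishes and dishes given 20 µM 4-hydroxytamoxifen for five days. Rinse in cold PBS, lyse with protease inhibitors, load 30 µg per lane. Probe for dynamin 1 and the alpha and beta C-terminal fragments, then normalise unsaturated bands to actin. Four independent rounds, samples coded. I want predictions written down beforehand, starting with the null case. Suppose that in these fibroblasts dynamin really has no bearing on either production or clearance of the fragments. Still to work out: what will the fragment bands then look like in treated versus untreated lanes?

A treated fibroblast experiences two things: gradual loss of dynamin, and five days in 20 µM 4-hydroxytamoxifen. The null assumption removes only the first as a cause. Inducible Cre usually needs roughly 0.1 to 3 µM, so the drug's other actions need considering at this dose.

The molecule is a lipophilic weak base. Within minutes it enters membranes, and on reaching acidic endosomes and lysosomes it becomes protonated and accumulates. Over hours, concentrations around 10 µM and above can impair lysosomal acidification and lipid handling. Over days, the cell is likely to develop swollen, lipid-laden compartments that degrade proteins poorly. Serum binding softens the exposure, but is unlikely to make 20 µM inert. Meanwhile, APP cleavage continues to supply alpha and beta C-terminal fragments, which are cleared by gamma-secretase and by lysosomes. As a rough illustration, if lysosomes handle half of that clearance and lose two-thirds of their activity, fragment levels rise by half. With no recovery period, the cell is still in this state at lysis, and a cold rinse will not reverse it.

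This dose may also slow growth or kill some cells while the untreated dishes grow denser. That could shift APP expression, though in a less predictable direction. Equal loading and actin normalisation correct neither effect, and the dynamin blot would look just as intended.

Even under the null, the likeliest result is therefore stronger alpha and beta fragment bands in treated lanes, alongside loss of dynamin 1, mimicking an effect of the deletion. The size of the rise has to be measured by giving the same treatment to fibroblasts lacking Cre. A better protocol would keep that control, use about 1 µM or the lowest effective dose, allow several drug-free days before harvest, and also probe full-length APP.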